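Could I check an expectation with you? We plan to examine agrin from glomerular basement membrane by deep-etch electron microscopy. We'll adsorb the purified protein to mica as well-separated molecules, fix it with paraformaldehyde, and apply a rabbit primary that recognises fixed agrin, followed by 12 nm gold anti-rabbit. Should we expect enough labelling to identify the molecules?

A large probe aimed at a matrix protein makes me think about access, because a sheltered target responds weakly however much is there. Antibiotics can look ineffective against bacteria inside implanted catheter pieces, probably because tissue plugs the tube. In kidney sections, cross-linked matrix probably shelters agrin from gold in much that way, so there I'd use the primary, an unconjugated bridging antibody, and gold against the bridge's species.

That problem requires a meshwork around the antigen, though, and your separated molecules lie open to the solution. I'd expect ordinary labelling, with gold beside a proportion of them. Keep your two layers: block only sparingly (a carpet of BSA would hide the molecules in the replica), apply the primary, wash, add the gold, and wash again before fixing in glutaraldehyde. Judge background from the usual no-primary sample.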